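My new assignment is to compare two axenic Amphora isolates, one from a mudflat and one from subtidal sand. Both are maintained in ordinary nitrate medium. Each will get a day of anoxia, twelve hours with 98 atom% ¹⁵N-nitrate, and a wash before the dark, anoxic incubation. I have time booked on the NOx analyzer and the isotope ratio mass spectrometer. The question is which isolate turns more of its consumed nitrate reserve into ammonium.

The standard calculation divides labeled ammonium formed by total nitrate lost, and its flaw is that it treats the whole reserve as tracer. Diatoms can take anywhere from under a day to over two days to use up old nitrate. If one isolate ends up fully labeled and the other half labeled, identical metabolism will look like a twofold difference. There are too few data to predict labeling, so I must measure it in every loaded batch.

First, I will take at least three samples of each isolate after washing, at the moment the incubation starts. Several rounds of freezing and thawing will release the reserve, and I will deduct nitrate contributed by the water around the cells.

Second, each extract gets two analyses. The NOx analyzer supplies total nitrate. For ¹⁵N-nitrate, I will clear out existing nitrite, use cadmium to reduce nitrate to nitrite, add sulfamic acid to generate N₂, and run the gas on the mass spectrometer.

Third, I will work out f = ¹⁵N-nitrate / total nitrate separately for each batch. The whole comparison depends on these numbers.

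Fourth, I will compute yield = rise in product excess ¹⁵N / (f × drop in total reserve), including the error in f. At f = 0.5, for instance, an apparent 40% would really be 80%. For N₂, the numerator is the rise in excess ²⁹N₂ plus double the rise in excess ³⁰N₂.

Fifth, I will total the corrected ammonium, nitrite, and gas, and only then consider whether anything leaked or was assimilated.

As checks, products must accumulate while the reserve shrinks, and the total must not lie significantly above 100%. Unless I can rule out uptake of external nitrate, I will determine f at later time points too. Extra starting pellets will go in the freezer as insurance. Without any f, I could give only minimum yields and a range of scenarios, which might not rank the isolates at all.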